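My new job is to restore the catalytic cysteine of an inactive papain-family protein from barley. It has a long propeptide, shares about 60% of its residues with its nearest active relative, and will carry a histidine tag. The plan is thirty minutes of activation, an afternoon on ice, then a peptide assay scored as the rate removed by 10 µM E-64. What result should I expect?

That score counts an enzyme only if it cuts, lasts until the assay, and also binds an inhibitor. Each added condition is a way for a real positive to drop out. I know this from bacterial genetics, where a neighbouring fluorescent marker is used to report extra copies of a gene. Duplications that leave out the marker go uncounted.

My mutation fixes one residue and leaves all the other differences in place. If those weaken inhibitor binding, I'll subtract real activity as background. So I could get a score near zero whether or not the repair works, and abandon a good construct.

There is a precedent: a repaired cathepsin B paralog can be active while resisting E-64, failing to label with DCG-04 and rapidly destroying itself. That rests on one protein, so I can't assume that barley will follow it, but I can check.

I'll prepare the unmutated parent alongside, include a mock activation, and take activation samples at one, two, five, ten and thirty minutes. Each goes straight into substrate, with no wait on ice. A gel will tell me whether the parent was processed and survived. I'll call it rescue if the mutant's rate reproducibly rises with processing and concentration while both controls stay flat, however little E-64 removes.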